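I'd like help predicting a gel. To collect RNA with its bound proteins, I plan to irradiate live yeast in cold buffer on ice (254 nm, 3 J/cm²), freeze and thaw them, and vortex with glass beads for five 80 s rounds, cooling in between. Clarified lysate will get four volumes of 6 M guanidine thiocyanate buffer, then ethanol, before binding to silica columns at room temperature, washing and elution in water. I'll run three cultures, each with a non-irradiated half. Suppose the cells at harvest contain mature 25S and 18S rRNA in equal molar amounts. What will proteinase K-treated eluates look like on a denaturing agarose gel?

Yeast 25S and 18S rRNAs are about 3,400 and 1,800 nucleotides long. Staining follows mass, so equal molar amounts give an intensity ratio near 1.9 to 1. The question is whether enough molecules are damaged to erase that pattern.

A dose of 3 J/cm² is about 4 × 10¹⁸ photons per cm², or roughly 100 absorptions per unshielded nucleotide. Shielding within and between cells could cut that by around tenfold in a dense suspension. Most absorbed energy becomes heat, and the main lesions are base photoproducts, which barely change mobility. Backbone breaks are much rarer. A rough yield of one per million to one per hundred thousand absorptions gives 0.03 to 0.3 breaks per shielded 25S molecule, leaving about 75 to 97% unbroken. Erasing the band would take several breaks per molecule, which is plausible mainly in a thin, dilute suspension. RNA–RNA crosslinks, which survive proteinase K, will also move some material out of the bands. Both effects hit 25S about twice as often as 18S.

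Nucleases have their opportunity between thawing and guanidine addition, including nearly seven minutes of vortexing. However, the lysate is cooled and rRNA is protected within ribosomes, which routinely survive cold bead lysis. Four volumes of buffer then give 4.8 M guanidine thiocyanate, enough to stop RNases and make room-temperature binding safe. Extensive degradation is unlikely if clarification is prompt, and it would also show in the non-irradiated halves.

All six eluates should therefore show recognisable 25S and 18S bands, with a faint mRNA background and any retained small RNAs near the front. Non-irradiated samples should approach 2 to 1. Irradiated samples should have bands at essentially the same positions, since proteinase K removes the attached protein, probably with more smearing and a somewhat weaker 25S band. Wholesale collapse into short fragments is not expected.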